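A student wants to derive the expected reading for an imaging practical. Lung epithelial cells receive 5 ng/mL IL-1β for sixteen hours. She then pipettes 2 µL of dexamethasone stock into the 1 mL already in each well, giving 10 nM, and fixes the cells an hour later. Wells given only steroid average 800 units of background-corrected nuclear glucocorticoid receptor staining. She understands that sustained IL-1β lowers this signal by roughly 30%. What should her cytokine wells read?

The expected intensity is the steroid-only intensity, S, multiplied by the fraction retained, f. That fraction depends on what the cells encounter both overnight and during the steroid hour. If a medium change removes IL-1β before the challenge, f can be close to 1, and the familiar reduction would be the wrong one to borrow.

Here the steroid goes into the existing medium, so the cytokine remains until fixation. The ordinary calculation therefore holds: S × f = 800 × 0.7, or roughly 560 units. She can use that as her approximate expectation.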